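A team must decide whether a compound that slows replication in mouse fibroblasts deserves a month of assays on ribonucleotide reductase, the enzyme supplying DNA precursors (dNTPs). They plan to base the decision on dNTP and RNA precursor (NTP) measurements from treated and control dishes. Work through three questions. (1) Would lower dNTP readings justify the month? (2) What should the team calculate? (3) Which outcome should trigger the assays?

1. Comparing raw readings is customary, but overlooks cell death. Hydroxyurea-treated *Sulfolobus solfataricus* loses viability and raw nucleotides while gaining dATP, dGTP and dTTP relative to NTPs.

2. Count intact, dye-excluding cells. Use each dNTP over summed NTPs if NTPs per intact cell stay constant, and dNTPs per intact cell otherwise. Check all four in these fibroblasts, since which ones rise differs across systems and labs.

3. A lowered ratio is insufficient until increased NTPs are excluded. Commit the month if any dNTP drops markedly per intact cell.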